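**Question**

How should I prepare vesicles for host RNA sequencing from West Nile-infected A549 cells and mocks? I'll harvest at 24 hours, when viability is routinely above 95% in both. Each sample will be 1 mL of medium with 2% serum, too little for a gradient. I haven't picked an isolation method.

**Best answer**

Most people would fret about dying cells, but your viability makes that a minor concern.

Ask instead what else your fraction will hold, since crude separations lump neighbours together. A supposedly cytosolic supernatant, for instance, retains small membrane carriers whose enclosed protein gets scored as free. Likewise, precipitation and ultracentrifugation both collect virions, so viral genomes and possibly virion-borne host RNA will inflate your infected "cargo".

Fortunately, heat opens these virions more readily than vesicles. Clarify, add RNase A to 1 U/mL without detergent, and only then heat at 56°C for an hour. You need both, as heat alone stops infectivity but leaves detectable viral RNA. Spin out denatured protein (3,000 × g, 15 minutes), precipitate the supernatant with ExoQuick-TC and lyse in strong denaturant. Do the same to mocks. Check vesicle survival and viral RT-PCR beforehand, and keep containment until plaque assays confirm inactivation.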